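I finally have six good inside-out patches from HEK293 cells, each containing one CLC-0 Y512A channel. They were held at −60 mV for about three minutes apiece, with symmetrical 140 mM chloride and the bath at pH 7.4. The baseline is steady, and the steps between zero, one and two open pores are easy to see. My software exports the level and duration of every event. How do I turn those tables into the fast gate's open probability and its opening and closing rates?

Your tables need one important edit first. Y512A still inactivates under these conditions, on the order of once a second, so your zero level mixes fast closures with closures of the slow gate shared by both pores. Some slow closures are shorter than 200 ms and will not stand out as gaps. By calculation, if they fill 10% of the analyzed time, a true open probability of 0.6 reads as 0.54 and the opening rate comes out about 20% low. The closing rate hardly moves.

1. Filter one copy of each trace at about 5 Hz to see the slow closures. Export your events from another copy filtered at about 100 Hz.
2. Plot the number of zero-current events outlasting each duration, using a logarithmic count axis. Fit the early straight section to get τ₀, probably near 10 ms. A tail above that line indicates slow closures.
3. Delete all zero-current rows longer than 5τ₀, or roughly 50 ms. This step matters most. Drop their whole duration and the transitions into and out of them. Reassess the cutoff if you change voltage, chloride, pH or temperature.
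4. Sum the remaining time at each level and calculate Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂).
5. Count the retained transitions Nᵢⱼ from level i to j. Each pore opens at α = (N₀₁ + N₁₂)/(2T₀ + T₁) and closes at β = (N₂₁ + N₁₀)/(2T₂ + T₁). Apply a missed-event correction if dwells come near the filter's dead time.
6. Confirm that the occupancies follow (1−Po)², 2Po(1−Po) and Po², and that τ₀ is close to 1/(2α). Also calculate N₁₂/T₁, which uses no zero-current time and will exceed α if contamination remains.
7. Repeat with cutoffs between 4τ₀ and 10τ₀, and report the spread and the share of time removed.

The very briefest slow closures survive any cutoff, so fit a model containing inactivated states if the checks fail. For future recordings, consider the much cleaner C212S background.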